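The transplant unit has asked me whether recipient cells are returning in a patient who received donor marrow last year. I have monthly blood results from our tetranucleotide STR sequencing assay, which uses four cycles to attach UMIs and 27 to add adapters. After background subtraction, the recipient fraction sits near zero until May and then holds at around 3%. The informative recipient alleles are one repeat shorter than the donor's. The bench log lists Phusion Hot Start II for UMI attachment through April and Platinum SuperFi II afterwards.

The barcoding enzyme changed just when the signal rose, and the recipient alleles sit exactly where donor stutter falls. Both enzymes proofread and carry a DNA-binding domain, but those features don't predict slippage. I should provisionally expect SuperFi II to double the stutter, which our old subtraction would count as recipient DNA.

Four barcoding cycles can influence even raw stutter more than the adapter PCR does. Consensus cuts stutter roughly threefold, but the relative gap survives because early errors can take over a UMI family.

Before interpreting the trend, I'll barcode pure donor DNA with each enzyme, using the relevant lots and one adapter enzyme. At each locus, I'll divide n−1, n+1 and other erroneous reads separately by all assigned reads, then repeat after consensus with at least three reads per family. I can't simply double the old background, since that estimate rests on limited evidence and lots may vary.

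Then I'll recalculate each month against its matching background. Only an excess beyond the variation among donor replicates will support returning recipient cells.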